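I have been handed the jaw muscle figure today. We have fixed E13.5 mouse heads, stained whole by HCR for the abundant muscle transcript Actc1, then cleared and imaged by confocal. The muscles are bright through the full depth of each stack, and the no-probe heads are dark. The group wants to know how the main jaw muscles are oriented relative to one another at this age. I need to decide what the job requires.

I will segment the muscles straight from the existing stacks and measure their long axes in three dimensions. I would turn to fresh-frozen sections if I were dating a faint facial transcript, because intact fixed heads can hide its earliest expression and make it seem to follow another gene. Here the transcript is abundant, the signal holds at every depth, and nothing rests on a blank stage. Whole mounts suit this question and preserve the geometry I need, so I will align the heads and compare angles across embryos.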